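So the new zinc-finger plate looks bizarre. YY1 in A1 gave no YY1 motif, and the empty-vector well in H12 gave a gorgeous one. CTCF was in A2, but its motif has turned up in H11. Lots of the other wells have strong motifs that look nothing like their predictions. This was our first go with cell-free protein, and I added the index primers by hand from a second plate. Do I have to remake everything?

Almost certainly not. It looks as though the index plate was turned through 180 degrees, which swaps A1 with H12 and A2 with H11, exactly as you see. Strong motifs across the plate suggest that the cell-free protein worked well.

Relabel a copy of the sample sheet so that rows A to H become H to A and columns 1 to 12 become 12 to 1, then rerun the analysis. Check that H12 really is the YY1 motif, that A1 looks like empty vector, and that the other wells now resemble their predictions. Expect partial matches, since long arrays often use only some of their fingers. If you indexed each round separately, check each before combining them.

A rotated protein or template plate would give the same pattern and needs the same correction. If your ligands carry their own well barcodes, these will tell you which happened, because they will disagree with the indexes only if the rotation came after selection. Should a few wells still look wrong, check for a neighbour's motif, sequence those templates and repeat just those. If the relabelling fails more widely, re-index the saved selection products before remaking any protein.

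Record the correction, and next time mark A1 on every plate. Keep your controls in asymmetric positions, since they are what caught this.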